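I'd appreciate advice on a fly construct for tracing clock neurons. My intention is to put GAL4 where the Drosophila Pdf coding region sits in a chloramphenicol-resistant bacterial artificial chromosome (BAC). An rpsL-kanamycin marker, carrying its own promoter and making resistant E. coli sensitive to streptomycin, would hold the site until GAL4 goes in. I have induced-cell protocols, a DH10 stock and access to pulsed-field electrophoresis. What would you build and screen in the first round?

Most people would make one marker insert, aligned with the gene, on the grounds that it will soon be removed. This stakes the project on a single design. For human transthyretin in BAC RP11-571I2, aligned rpsL-kanamycin fails while the inverted design yields stable bacterial clones. Whether Pdf shares that behaviour is an open question; if so, you would stall before reaching GAL4.

Spend one extra primer pair and screen on making both. Use 50 bases from either side of the coding region as arms, attaching the upstream arm to the marker's promoter end in one product and to its kanamycin end in the other.

Deliver the freshly prepared products to separate aliquots of one induced culture. From kanamycin-chloramphenicol plates, screen matching numbers of colonies by PCR at both junctions. Retransform positives into streptomycin-resistant DH10, grow them again, and look for a correct pulsed-field digest and streptomycin sensitivity.

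Should neither pass, run a known working target and examine induction, primers and BAC integrity. Otherwise, choose any passing clone and install GAL4 in Pdf's direction.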